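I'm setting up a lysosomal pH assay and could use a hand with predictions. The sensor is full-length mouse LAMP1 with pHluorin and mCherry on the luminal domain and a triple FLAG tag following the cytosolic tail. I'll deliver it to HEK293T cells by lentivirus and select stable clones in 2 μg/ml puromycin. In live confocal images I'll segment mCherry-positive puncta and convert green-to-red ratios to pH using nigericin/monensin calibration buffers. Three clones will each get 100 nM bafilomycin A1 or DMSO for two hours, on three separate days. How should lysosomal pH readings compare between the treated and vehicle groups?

Follow a newly made sensor molecule through the cell. It passes through the ER and Golgi, sometimes visits the surface, and reaches late endosomes and lysosomes using the tyrosine motif in its tail. A tag after that motif, or heavy expression, could reduce sorting efficiency. However, LAMP1 with a C-terminal tag generally still reaches lysosomes, and mCherry survives and accumulates there. Misrouting would have to dominate your red puncta to overturn the comparison, which is unlikely in moderately expressing stable clones. A quick overlap check with chased dextran would identify a poor clone.

Once it arrives, the sensor sits at roughly pH 4.5 to 5, with pHluorin almost dark and mCherry still bright. Bafilomycin stops the proton pump within minutes, and protons then leak out, so two hours is enough for substantial alkalinisation and recovery of green fluorescence. During transfer to the microscope, the lysosome could reacidify if the drug were washed away. Bafilomycin binds tightly and reverses slowly, though, so a few minutes should matter little. Keeping it in warm, properly buffered imaging medium removes that concern.

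The vehicle sensor, meanwhile, remains near the bottom of pHluorin's response curve, where small background errors translate into sizeable pH errors. That limits the precision of your baseline and the calculated shift, but it won't hide a rise into the responsive range.

You should see clearly higher green-to-red ratios and calibrated pH with bafilomycin in all three clones. As rough estimates, expect vehicle readings around 5 or below and treated readings around 6 to 7, with some variation among puncta. If the vehicle values fall on the flat part of your calibration, report them as below the measurable range and give the increase as a minimum.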